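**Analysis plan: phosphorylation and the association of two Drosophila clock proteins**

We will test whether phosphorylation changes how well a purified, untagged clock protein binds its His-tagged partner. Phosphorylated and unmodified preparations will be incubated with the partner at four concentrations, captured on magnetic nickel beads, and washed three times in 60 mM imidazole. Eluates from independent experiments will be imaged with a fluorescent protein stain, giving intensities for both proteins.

**Design.** Partner input, bead quantity, washing and the fraction of eluate loaded will not vary. Every experiment will include partner alone and both preparations without partner at all four concentrations. Each gel will carry standards for converting each protein to pmol.

**Primary outcome.** We will subtract the corresponding partner-free value from the clock protein recovered. At each concentration, we will report the net phosphorylated amount divided by the net unmodified amount.

**Treatment of the tagged partner.** Its recovery will be plotted as a separate outcome and will not be the default denominator. Whichever preparation binds better could also protect the partner from being washed off, in which case division would understate the effect of phosphorylation. Whether this pair behaves that way is unknown.

**Decision rule.** We will normalize to recovered partner only if it agrees with the partner-alone control across experiments, with no consistent dependence on concentration or phosphorylation. Both calculations will be shown as a sensitivity check.

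**Interpretation.** Results will be considered semiquantitative. We will check any difference by immobilizing the clock protein through biotin, recognizing that its size may change between formats.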